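# Tracing the axons of vasopressin magnocellular neurons

## One cell, several axon-like processes

In the adult male rat paraventricular nucleus, well-filled vasopressin magnocellular neurons send multiple axon-like processes from the soma or proximal dendrites. Expect roughly two to four. Finding one axon and calling everything else dendrite can therefore miss half or more of these origins.

The extra processes may be true axons, but this has not been shown. Some could be beaded dendrites or early branches of one axon. Prevalence is unknown, and the pattern is not established for oxytocin neurons, females or other species.

## Developing the neurobiotin fill

Cut serial 70 μm sections. Screen alternate sections outward with fluorescent streptavidin (1:1000) until label ends. A workable cutoff for good fills is a rostrocaudal span over 1.4 mm.

Finish fluorescence imaging first, including vasopressin and vesicular glutamate transporter 2 (vGluT2). For streptavidin-treated sections, one workable conversion uses biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex (1:100) for an hour, then 0.05% diaminobenzidine with 0.01% hydrogen peroxide. Intervening sections can be freeze-thawed, peroxidase-labeled and developed with diaminobenzidine and glucose oxidase.

## Classifying by the whole course

Keep four classes apart from ordinary dendrites:

- Main axons arc laterally past the fornix, then turn ventromedially toward the pituitary. There may be two.
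- Collaterals branch from a main axon.
- Additional axon-like processes arise separately and travel far at constant diameter, branch extensively as thin strings of pearls, or contain vGluT2. Look also for strong, granular vasopressin staining.
- Other short, finely beaded processes remain ambiguous.

## Following distant fibers

Following one main axon suffices to show that a cell projects toward the pituitary. For a fuller map, also search the suprachiasmatic nucleus, preoptic area, amygdala and lateral habenula.

Align sections using vessels, ventricles and tracts. Filled processes form continuous tubes, whereas endogenous biotin forms dots. Tracer can appear in processes of cells with unlabeled somata, so an isolated fragment may belong to another neuron.

When a fiber vanishes at a tract, search along and beyond it. Label can reappear, though this rests on a single observation at the stria medullaris and the cause is unknown. Mark connections across gaps as inferred.

## Deciding what to count

Follow every process from its origin through adjacent sections at 100×. If two or more separate origins meet the criteria without gaps, report multiple axon-like processes. If only one does, report one detected. If none does, or you cannot trace continuously, leave the number unresolved.

Expect incomplete axonal filling, and state the fill's extent. Report origins and branch points per class, with and without ambiguous processes. Keep the term "axon-like" unless you confirm separate initial segments.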